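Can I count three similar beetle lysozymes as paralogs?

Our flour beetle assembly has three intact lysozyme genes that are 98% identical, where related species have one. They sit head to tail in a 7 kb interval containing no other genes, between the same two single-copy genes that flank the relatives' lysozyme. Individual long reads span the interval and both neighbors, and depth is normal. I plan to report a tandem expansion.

Yes. Near-identical genes can mislead when each belongs to a separate copy of a large integrated DNA virus, so it is worth asking what unit is repeated. In that situation, the shared sequence continues far beyond the gene and includes viral genes.

Your three copies fit within 7 kb at the ancestral locus, bounded by single-copy host genes. The repeated unit is just the lysozyme gene, so there is no larger element to reconstruct. The spanning reads also place all three on one haplotype. Count three host paralogs and report the tandem expansion.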